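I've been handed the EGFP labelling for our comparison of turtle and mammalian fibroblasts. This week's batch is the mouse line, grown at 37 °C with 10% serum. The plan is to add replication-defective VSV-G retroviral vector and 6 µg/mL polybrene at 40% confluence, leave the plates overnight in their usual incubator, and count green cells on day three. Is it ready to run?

The infection simply inherits the culture conditions, which can cost efficiency when a tool and its recipient are adapted to different temperatures. Loggerhead fibroblasts are like that. They transduce poorly at their customary 26 °C, probably because the vector's enzymes want mammalian warmth, so they benefit from 12–20 hours at 37 °C.

For that to matter here, the usual incubator would have to be cool. These are mouse cells, already living at the standard temperature for this vector, so there is no gap to close. I'll follow the plan at biosafety level 2, leave the plates where they normally grow, change the medium in the morning and count on day three.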